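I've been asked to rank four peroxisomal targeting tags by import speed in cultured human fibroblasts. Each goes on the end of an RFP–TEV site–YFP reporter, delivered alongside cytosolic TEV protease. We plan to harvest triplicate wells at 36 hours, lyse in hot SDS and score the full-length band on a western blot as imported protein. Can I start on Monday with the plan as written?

The score depends on a reaction ending when its substrate crosses a membrane. But a route that admits folded proteins can also admit whatever is holding on to them. An enzyme that gets through this way carries on working, and erases the difference between molecules that crossed in time and those that didn't.

Human peroxisomes take in folded complexes, so TEV could arrive attached to my reporter. I would then count imported molecules as failures and might call unequal tags equal. Hot SDS comes too late to help. In yeast, such a blot can miss a tenfold difference, probably for this reason. For fibroblasts it is only a suspicion, but I can check it.

RFP freed in the cytosol has no tag and stays out, whereas RFP freed inside stays in. So I'll image live cells at matched protease levels, find peroxisomes by YFP, and divide peroxisomal by cytosolic RFP brightness after subtracting background. With that ratio as B, the imported fraction is Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. I must estimate v in these cells, from mean peroxisome volume times number per unit cell volume. If cutting continues inside, imaging should report more import than blots of sister wells. I'll add the imaging before Monday and take the ranking from it.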